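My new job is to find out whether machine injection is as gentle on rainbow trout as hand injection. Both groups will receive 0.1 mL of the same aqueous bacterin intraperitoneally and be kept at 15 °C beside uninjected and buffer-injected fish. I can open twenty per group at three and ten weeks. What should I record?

A single Speilberg grade is tempting, but I would be inferring all damage from one of its consequences. Anything that stops short of that consequence then reads as nothing. Drug screens against Theileria, a parasite of white blood cells, go wrong this way when they measure host growth: a compound can deplete the parasite while the cells keep dividing.

My stand-in would be adhesions, since pigment counts only at grades 5–6. Plain bacterin can pigment trout without causing adhesions, so I might call the methods equally gentle when they differ.

Alongside Speilberg, I will score pigment and adhesions independently from 0 to 3. That still leaves fluid and fibrin uncovered. I will log distension and abdominal fluid, and stain injection-site and organ sections with martius scarlet blue, judging fibrin against controls from the same date.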